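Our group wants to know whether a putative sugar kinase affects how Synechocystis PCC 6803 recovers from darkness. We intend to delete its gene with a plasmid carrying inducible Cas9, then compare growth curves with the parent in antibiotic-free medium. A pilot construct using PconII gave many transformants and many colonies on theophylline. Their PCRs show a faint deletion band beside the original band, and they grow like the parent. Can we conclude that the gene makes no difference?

Each Synechocystis cell holds roughly twenty chromosome copies, and remaining wild-type copies can mask a deletion. Your growth curves therefore cannot answer the question yet.

Work backward from the strain you need. Losing every wild-type copy requires ample induced Cas9. Recovering transformants requires little uninduced Cas9. Weakening the promoter lowers both levels, which is the likely trouble with PconII. A weak switch is no answer either, as riboswitch C still leaks. It follows that you need a strong promoter and a tight switch.

So join Ptrc, its 5′ untranslated region, the constant region, riboswitch B and untagged Cas9, in that order, without LacI or IPTG. Add the guide and a donor with arms of about 350 bp. Because an RSF1010 vector would persist into your growth experiment, also add PnrsB driving LVA-tagged MazF, which uses the host's nickel regulators.

Select without inducer. Adjust three fresh colonies separately to an OD730 of 0.2, and plate fivefold dilutions with and without 0.25 mM theophylline. After 10–14 days, genotype green, unbleached colonies, restreaking any mixed ones on inducer.

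A useful cell must both survive and be edited, so:

Yield = (induced count ÷ uninduced count) × (edited colonies ÷ colonies screened), with counts corrected for dilution.

Support for this design comes from few loci, so compare it with a control lacking Cas9 expression. Scarce transformants suggest leak, and little killing suggests weak cutting or escape. Redesign the guide first. If you cannot, try LVA-tagged Cas9 for an overly strong guide, or E* with Ptrc weakened by the BBa_J23104 −10 box for a weak one.

Cure fully edited lines on nickel, allowing for about half the colonies to keep the plasmid. Confirm that both the plasmid and the wild-type allele are absent. Only then compare dark recovery between independent lines and the parent.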